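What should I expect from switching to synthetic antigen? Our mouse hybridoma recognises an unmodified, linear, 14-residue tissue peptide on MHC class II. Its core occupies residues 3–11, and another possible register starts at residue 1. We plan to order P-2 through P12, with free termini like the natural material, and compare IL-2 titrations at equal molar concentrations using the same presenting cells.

**Best answer:** Expect matching curves, within assay error.

A synthetic piece with such a short lead-in does invite a question, because binding sites taken out of larger molecules can lose the support of adjoining parts. In class II peptides, native P-4 and P-3 can contribute severalfold to potency, probably by stabilising binding. They are usually worth retaining even when they overlap another register.

For that loss to occur, though, the reference must have those residues. Count back from your core: residue 2 is P-1 and residue 1 is P-2. The natural peptide has nothing further upstream, and P12 is its last residue. You are ordering the entire molecule, with the same alternative register in both preparations.

So order those 14 residues as they stand, run your ordinary side-by-side titration, and fit EC50 and maximum as usual.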